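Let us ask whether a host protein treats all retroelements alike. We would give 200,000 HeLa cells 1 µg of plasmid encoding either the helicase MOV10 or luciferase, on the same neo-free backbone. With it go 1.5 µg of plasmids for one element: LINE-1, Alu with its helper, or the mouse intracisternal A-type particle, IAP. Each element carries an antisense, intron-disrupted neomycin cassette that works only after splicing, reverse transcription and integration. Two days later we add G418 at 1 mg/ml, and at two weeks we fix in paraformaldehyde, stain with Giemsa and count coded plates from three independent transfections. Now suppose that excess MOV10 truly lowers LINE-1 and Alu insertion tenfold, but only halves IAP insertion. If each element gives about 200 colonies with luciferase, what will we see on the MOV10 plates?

Each colony marks a cell that acquired a working neomycin gene, so counts should follow insertion frequency. Might MOV10 instead alter resistance itself? It would have to kill cells or hold neo expression below the level needed for survival. But the integrated cassette makes an ordinary mRNA from its own promoter, while the MOV10 plasmid is diluted away early in selection, so we expect little effect. All three elements also share the marker and the drug, so a general effect could not create the fivefold difference between them. Dividing 200 by ten and by two, we will see about 20 colonies for LINE-1, 20 for Alu and 100 for IAP.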